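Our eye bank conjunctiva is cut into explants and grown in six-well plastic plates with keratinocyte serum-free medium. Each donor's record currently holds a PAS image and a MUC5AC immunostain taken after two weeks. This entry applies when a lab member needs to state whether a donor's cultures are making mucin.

1. Reserve dispase-isolated epithelium for RNA and protein before plating. Much of the decline happens within a week, so later samples make misleading baselines.

2. Collect sister wells on days 7 and 14, removing the explants so that original tissue cannot contribute signal.

3. Quantify MUC5AC mRNA against several stable reference genes. This matters most, because cells can stain and release mucin after transcripts vanish. Accept a negative only when the references and fresh-cell MUC5AC amplify.

4. Blot reduced lysates and quantify MUC5AC at roughly 500 kDa and above per microgram loaded. Smaller bands can outlast the full-size protein.

5. Assay lysate and medium separately with UEA-1 lectin, using equal collection times and dividing by total cell protein. Track each value, since their ratio can hide a shared decline.

6. Record "producing" only when transcript and full-size protein remain clear, all four measures hold between harvests, and losses from day 0 are acceptable. Evidence is limited and cutoffs are unvalidated, so derive limits from sister wells and pilot donors.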